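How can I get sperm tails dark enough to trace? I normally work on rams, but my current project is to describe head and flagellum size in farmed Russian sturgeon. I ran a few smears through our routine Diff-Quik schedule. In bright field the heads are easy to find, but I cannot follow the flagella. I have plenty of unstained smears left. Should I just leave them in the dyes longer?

**Accepted answer:** Switch to Spermac. Longer Diff-Quik exposure buys only faint tails while badly swelling this species' heads, even fixed ones. Your routine slides probably have enlarged heads already. Very short dips lose the tail, and eosin alone has the same drawback.

Give your spare smears 5 minutes in Spermac fixative and 15 minutes of drying at 37 °C. Follow with solutions A, B and C, 1 minute apiece, with a tap-water rinse after each. Once dry, they should show undistorted heads and traceable tails at 1000×, sized much as under electron microscopy.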